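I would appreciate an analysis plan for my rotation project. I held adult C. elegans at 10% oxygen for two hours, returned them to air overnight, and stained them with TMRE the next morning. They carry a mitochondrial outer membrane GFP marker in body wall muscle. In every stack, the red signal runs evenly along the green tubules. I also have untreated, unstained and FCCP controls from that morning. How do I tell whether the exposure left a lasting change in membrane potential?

You can measure the whole mitochondrial network in the usual way. When worms are stained through severe hypoxia and imaged at once, TMRE also labels protein aggregates, and those bright puncta need excluding because they can mask depolarization. After a mild exposure and recovery, the images decide the matter. Your tubules stain evenly in every stack, so skip spot removal.

First, check that acquisition settings match and no mitochondrial pixels are saturated. Subtract a constant background taken from your unstained animals. Build the masks from GFP in single, sharply focused slices, which keeps weakly polarized mitochondria in the measurement. Then calculate the median TMRE intensity within the masks for each worm and express it relative to that morning's untreated group.

Make sure the FCCP animals have lost most of their signal. Finally, estimate the difference between groups with a confidence interval, treating worms as the replicates, and repeat on other days. With comparable dye loading, a reproducible decrease supports lasting depolarization.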